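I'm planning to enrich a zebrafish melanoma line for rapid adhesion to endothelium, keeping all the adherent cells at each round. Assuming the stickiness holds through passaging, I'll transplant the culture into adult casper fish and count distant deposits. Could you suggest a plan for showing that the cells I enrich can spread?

Start by finding a genetic marker that separates your enriched cells from the bulk of the original line. Quantify it in the transplant suspension, then in the melanoma cells of each graft and distant deposit.

Counting deposits cannot identify their source. In mice, a stably invasive selected breast line yields tumors almost entirely from lingering parental-like cells, possibly because its enriched cells establish tumors poorly. Your fish may or may not follow suit, however sticky the culture stays. Claim spread by the enriched cells only for deposits where you find them.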